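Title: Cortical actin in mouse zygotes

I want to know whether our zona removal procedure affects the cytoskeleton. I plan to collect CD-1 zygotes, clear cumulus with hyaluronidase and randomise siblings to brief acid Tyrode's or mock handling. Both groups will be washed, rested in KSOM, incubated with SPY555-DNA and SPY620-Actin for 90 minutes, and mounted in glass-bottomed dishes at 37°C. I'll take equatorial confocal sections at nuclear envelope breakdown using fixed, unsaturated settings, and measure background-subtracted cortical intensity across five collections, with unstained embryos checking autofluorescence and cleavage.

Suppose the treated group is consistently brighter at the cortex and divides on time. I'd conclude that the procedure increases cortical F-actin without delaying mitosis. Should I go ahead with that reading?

What does a brighter cortex actually measure here? SPY620-Actin must reach the embryo, cross its membrane, escape efflux and bind filaments. Reading intensity as F-actin content assumes that loading is equal between groups. That is reasonable for similarly handled cultured cells, but our treatment strips the embryo's coat and exposes its surface to acid just before loading.

The zona is porous to molecules much larger than this probe, so we should not picture a sealed barrier. It could nevertheless slow delivery or retain a hydrophobic dye, and acid exposure could alter membrane permeability or efflux. At 90 minutes, labelling may not have reached equilibrium. Treated embryos could then be brighter in every collection with exactly the same amount of actin. The probe is also related to jasplakinolide, so greater uptake could itself stabilise filaments. A brighter DNA channel would hint at a loading difference, but an unchanged one would not exclude it, because the dyes behave differently.

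Other explanations are less troubling. Both groups receive hyaluronidase, mock handling covers pipetting, and imaging at nuclear envelope breakdown matches cell cycle stage. Unstained embryos address autofluorescence and gross dye toxicity, although they cannot reveal unequal uptake. Zona-free embryos may sit closer to the glass, but equatorial sections avoid the contact surface itself. Normal division supports the absence of an obvious delay, without telling us why the cortex is bright.

I would hold back the F-actin conclusion, as I am fairly confident this design cannot separate more actin from more probe. We should add one check: fix treated and mock siblings at the same stage without live probes, permeabilise them identically and stain with saturating phalloidin. If the difference persists, increased cortical F-actin becomes the likely reading. Until then, we can report stronger cortical probe labelling with no detectable delay in division.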